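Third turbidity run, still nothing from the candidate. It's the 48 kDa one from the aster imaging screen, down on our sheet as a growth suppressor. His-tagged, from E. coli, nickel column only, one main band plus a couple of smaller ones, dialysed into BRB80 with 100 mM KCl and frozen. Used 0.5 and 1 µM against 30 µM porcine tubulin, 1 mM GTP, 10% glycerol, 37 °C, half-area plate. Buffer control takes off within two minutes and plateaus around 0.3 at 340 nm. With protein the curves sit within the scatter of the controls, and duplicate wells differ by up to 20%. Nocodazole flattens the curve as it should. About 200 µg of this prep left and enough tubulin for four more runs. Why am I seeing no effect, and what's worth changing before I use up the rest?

My best bet is that the assay is driven too hard to show a modest effect in either direction. With 30 µM tubulin and glycerol, nucleation is almost immediate, and even sequestering tubulin one for one, 1 µM protein would remove only about 3% of it, invisible in 20% scatter. Turbidity also reports total polymer, so it can miss slower plus-end growth.

Next, check the suppressor label. If it rests on taxol-rescued asymmetric monoasters, losing an assembly promoter can give those too. That may not hold in every system, so test both directions.

The protein could also act indirectly or need a partner or phosphorylation, since the screen only shows a cellular phenotype. Finally, the prep may have aggregated on freezing.

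I'd hold off on a fourth identical run and work in this order:

- Spin a thawed aliquot at about 100,000 g for 10 minutes at 4 °C and remeasure the concentration. If much is lost, make fresh protein, add gel filtration and snap-freeze single-use aliquots.
- Pellet 1 µM protein with and without 2 to 5 µM taxol-stabilised microtubules at room temperature, keeping KCl at 50 mM or less. This takes about 10 µg, and binding would justify continuing, although a negative won't exclude binding to ends or free tubulin.
- Spend one run on tubulin alone at 12, 15 and 20 µM, choosing a concentration with a 5 to 10 minute lag. Clear the tubulin by a cold spin, use one master mix, prewarm the plate and avoid bubbles.
- Then test 1 and 5 µM protein in triplicate, with a submaximal nocodazole dose to show you can detect partial inhibition. At 60 µl per well, this takes about 50 µg. Match the dialysis buffer in every well, because KCl itself inhibits assembly. Compare lag, maximum slope and plateau.
- On the same plate, test for promotion with 1 µM protein and 2.5 to 5 µM tubulin, where buffer and BSA controls should stay flat. Check any rise for filaments by microscopy, since aggregates also scatter.

If that is still flat, put the remaining material into TIRF with GMPCPP seeds, about 10 µM tubulin and 10 nM to 1 µM protein, which measures growth directly using a few micrograms. Before making another prep, check that depletion actually speeds up EB3 comets in cells.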